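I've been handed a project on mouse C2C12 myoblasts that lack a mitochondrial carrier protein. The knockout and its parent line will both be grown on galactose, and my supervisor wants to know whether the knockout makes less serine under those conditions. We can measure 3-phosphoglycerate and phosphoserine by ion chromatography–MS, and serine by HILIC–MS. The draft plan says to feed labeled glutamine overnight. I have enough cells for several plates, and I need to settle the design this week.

First I'll test whether a short glucose pulse gives a fair comparison, by measuring pools and labeling in both lines unpulsed and 10 and 30 minutes after spiking [U-¹³C₆]glucose into their galactose medium. The pulse can reveal a serine synthesis block in galactose-grown cells, but I don't know that it will in myoblasts with this defect.

It deserves the first try, since glutamine may put little label into 3-phosphoglycerate, and moving the cultures to glucose for days could hide the difference I'm after.

I'll include a few tracer doses and extract with 4:1 methanol/water at −20 °C. For each of the three metabolites, I'll correct for natural abundance and divide M+3 by the sum of M+0 through M+3.

Weak or mismatched 3-phosphoglycerate labeling will mean adjusting dose or time, since a poorly labeled precursor could mimic slow synthesis. If the pool differences shrink after the spike or disagree with the labeling, I'll try a shorter pulse or return to glutamine. If the precursor labels well and equally, and product labeling agrees with the unpulsed pools, I'll run the main experiment with the pulse.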